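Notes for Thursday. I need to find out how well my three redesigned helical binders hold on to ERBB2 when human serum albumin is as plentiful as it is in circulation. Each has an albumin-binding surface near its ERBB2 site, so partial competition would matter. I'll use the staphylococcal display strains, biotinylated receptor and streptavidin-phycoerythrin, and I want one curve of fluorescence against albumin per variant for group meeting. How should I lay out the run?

If I rush this, I could label an upward curve "higher affinity" and a level one "no competition", and be wrong about both. Those labels assume that an uncompeted binder gives constant fluorescence. In this system, high albumin pushes up the signal of proteins that go on binding ERBB2, so a level curve could be hiding a partial loss.

My usual non-binder won't warn me. The rise only appears where target is bound, and that strain will sit at background throughout. I need to see what albumin does to a binder it has no reason to compete with.

First, I'll obtain a strain displaying an unrelated protein that binds ERBB2 and not albumin. It can recognize a different epitope. None of my own variants qualifies.

Second, I'll make up 0, 30, 100, 300 and 600 µM albumin in matched buffer, each with 10 nM biotinylated ERBB2. The three variants, the reference and the non-binder will each get all five mixtures, making twenty-five tubes per replicate, washed and labeled together.

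Third, I'll open the control files before the others. If only the reference goes up, the baseline is shifting. If the non-binder goes up too, I'll look for nonspecific staining. If the reference goes down, I'll check for interference with the receptor or detection. If both stay level, I can work from a flat baseline.

Fourth, I'll draw the reference on every variant's plot. A variant heading down against a steady or rising reference suggests competition. Dividing by the reference is tempting, but two binders needn't rise in proportion, so I won't present a ratio as corrected data.

Finally, a variant that rises with the reference gets the caption "binding retained, weak competition not excluded". Affinity claims will wait for surface plasmon resonance. I'll track down the reference strain today and start it with the other cultures on Wednesday.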